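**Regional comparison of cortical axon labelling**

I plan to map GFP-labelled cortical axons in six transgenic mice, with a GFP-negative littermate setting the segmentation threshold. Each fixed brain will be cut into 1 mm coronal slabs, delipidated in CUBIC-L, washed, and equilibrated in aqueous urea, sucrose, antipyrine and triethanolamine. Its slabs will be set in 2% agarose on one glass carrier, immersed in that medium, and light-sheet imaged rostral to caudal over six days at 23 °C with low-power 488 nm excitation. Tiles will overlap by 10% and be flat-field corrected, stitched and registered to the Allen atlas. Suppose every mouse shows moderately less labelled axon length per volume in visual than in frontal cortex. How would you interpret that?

Less labelled axon in visual cortex could reflect real anatomy or regional transgene expression, provided axons are equally detectable in both places. Uneven illumination and tile seams are unlikely explanations, given flat-field correction and overlap. Equal slab thickness limits differences in optical depth, and bleaching should be small because the low-power sheet mainly illuminates the tissue being imaged.

The slabs do, however, have different histories when measured. All enter the medium together, but frontal cortex is imaged early, while visual cortex waits roughly four or five days at 23 °C. Throughout that wait, GFP in delipidated tissue is exposed to urea and antipyrine. Triethanolamine's alkalinity favours fluorescence and sucrose stabilises proteins, but neither guarantees that GFP stays equally bright for six days in this mixture. Slow fading would occur even in darkness. Continued swelling or evaporation-driven changes in refractive index could further reduce contrast.

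Even modest dimming matters because thin axons lie near the segmentation threshold. As they drop below it, lost brightness is recorded as lost length. The GFP-negative littermate defines background but cannot reveal GFP decay, and atlas registration can compensate for size changes but cannot restore undetected fibres. Agreement across six mice does not resolve this, since every brain follows the same order and would acquire the same bias.

The result should therefore be treated as at real risk of reflecting time in the medium, and not yet as a regional difference. The confounding is clear, although its size is uncertain and the difference may be genuine. Make one change: image half the brains caudal to rostral. A visual deficit of similar size in both orders would support a regional difference in labelled axons, whereas one that shrinks or reverses would implicate the wait.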